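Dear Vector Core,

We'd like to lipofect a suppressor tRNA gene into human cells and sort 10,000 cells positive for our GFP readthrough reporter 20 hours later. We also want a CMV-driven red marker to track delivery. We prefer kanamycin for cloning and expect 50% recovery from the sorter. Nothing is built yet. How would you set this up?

Dear colleagues,

Whenever two genes must reach one cell, you have to decide whether they share a molecule. Joining them guarantees joint delivery, but lets one interfere with the other even across polymerases, perhaps through altered positioning in the nucleus.

In your case the tRNA stands to lose. A strong Pol II cassette alongside this Pol III gene, whether tandem or convergent, can reduce readthrough-positive cells severalfold, to below 2% at your harvest time. Red counts and green brightness may look fine while your collection tube comes up short.

We suggest co-transfecting two plasmids: the marker, and the tRNA in a backbone with bacterial-only kanamycin resistance. Confirm at equal copy numbers that the pair gives as many green cells as the tRNA plasmid alone. If you need one construct, test a weaker marker promoter, and budget for tenfold fewer positives until you have pilot data. At 1% positive and 50% recovery, bring two million cells.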